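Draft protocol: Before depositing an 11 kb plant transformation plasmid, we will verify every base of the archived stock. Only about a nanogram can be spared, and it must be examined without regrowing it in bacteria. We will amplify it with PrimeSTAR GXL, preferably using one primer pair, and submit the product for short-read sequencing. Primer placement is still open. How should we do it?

Comments: Complete verification includes the places where copying begins. Primers substitute their own sequence at a product's ends, so those places must also be crossed from elsewhere. A back-to-back pair would leave about 50 bases certified but unread.

A close inward pair provides that crossing. For unknown reasons, its short amplicon doesn't overwhelm a GXL reaction on 8-11 kb circles. The whole plasmid plus the overlap also accumulates, almost as efficiently as with outward primers, and includes both sites internally.

1. Choose facing, non-overlapping sites in unique sequence, with 5′ ends about 130 bp apart.
2. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for two minutes, extending longer if necessary.
3. Gel-purify and sequence the 11.13 kb band.
4. Merge the duplicated ends, trim the oligos, and call each site from reads passing its primer's 5′ end.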